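What happens to the cells that a method misses?

After neutrophil depletion in mice, a few of these immune cells still enter oxidation-sensitive implants. They possibly explain why the material keeps degrading, although it persists when oxidant production in neutrophils and their relatives is disabled.

After small tracer injections into descending nerve tracts, the oldest neurons of the developing mouse cortex remain unlabelled. If unlabelled means "projects within the forebrain", they are all classified by default, and the birth sequence can come out backwards.

Either way, the missed cells shape the conclusion.

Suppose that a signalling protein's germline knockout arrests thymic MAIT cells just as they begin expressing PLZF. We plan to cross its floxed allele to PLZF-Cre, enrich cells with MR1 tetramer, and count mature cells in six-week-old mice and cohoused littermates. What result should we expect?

The intervention has little time to act, so many targets may pass through untouched and weaken its effect. Immature MAIT cells could be missed like the oldest neurons, while remaining protein, like remaining neutrophils, could suffice. Suspect a milder defect, or none, which might wrongly clear the gene.

In iNKT cells, PLZF-Cre fails to reproduce the Il2rb germline defect, probably through late, incomplete deletion and persisting protein. Check MAIT cells as follows.

1. Genotype sorted cells from each stage.
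2. Measure the protein too, since it can outlive excision.
3. Expect arrest only if most cells lose it before the affected step.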